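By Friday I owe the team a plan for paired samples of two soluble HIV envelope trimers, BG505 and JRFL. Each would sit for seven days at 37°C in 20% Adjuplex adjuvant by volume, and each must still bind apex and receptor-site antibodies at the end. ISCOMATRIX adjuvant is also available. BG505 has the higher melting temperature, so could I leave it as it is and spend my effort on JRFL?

No, both need protection. Despite lasting a week in warm saline, BG505 has no detectable binding at either site within three days in this Adjuplex mixture. ISCOMATRIX leaves it about half after a week, and JRFL declines fairly quickly in both adjuvants. I'll cross-link both trimers with glutaraldehyde, which stabilizes them for the week in either. That can sacrifice some binding, so I'll follow treated and untreated protein in adjuvant and saline, using native gels and both antibodies on days 0, 1, 3 and 7. I'll supply whichever formulations keep band and binding.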